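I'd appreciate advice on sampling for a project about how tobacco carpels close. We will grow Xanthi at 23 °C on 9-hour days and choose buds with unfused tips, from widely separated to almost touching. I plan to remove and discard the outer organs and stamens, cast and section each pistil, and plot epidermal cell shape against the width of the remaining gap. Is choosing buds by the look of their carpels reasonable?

Yes, it suits your question. Carpel appearance causes trouble in these plants when it is used to infer what is inside the anthers. Under your conditions, Xanthi makes an inner tapetum before its carpels have fused, so an open pistil cannot certify that the tapetum is absent. You are discarding the stamens and plotting one pistil feature against another, so none of your conclusions depends on the two organs keeping pace.

Take buds from several plants and spread them across the range of gap widths. Photograph each pistil in the same orientation, measure the gap, and make the cast and sections as you intended. Measure cells in a consistent region of the carpel margin, and keep track of the plant and bud they came from, so that cells from one pistil aren't treated as independent replicates. Describe the samples by gap width in your figures.

There is no reason to add anther histology. Go ahead and select the buds by their carpel tips.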